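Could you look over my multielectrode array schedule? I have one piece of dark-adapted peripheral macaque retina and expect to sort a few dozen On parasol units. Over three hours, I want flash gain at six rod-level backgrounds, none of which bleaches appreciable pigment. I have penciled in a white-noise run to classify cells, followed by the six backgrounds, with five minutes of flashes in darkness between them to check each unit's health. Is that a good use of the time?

The biggest change is to replace those dark checks with a steady background near 0.05 isomerizations per rod per second. In darkness, the circuit suppresses weak responses, and that suppression appears to ease after light exposure, even without appreciable bleaching. Healthy units could seem to drift upward while fading ones look steady. Recovery is poorly characterized, so five minutes may not reset it.

Move the white noise to the end, since it exposes every unit at once. Begin with your entire dark series, at several flash strengths. Go straight to the dim reference, then revisit it with the same flash after each test background. That level has not been optimized, so verify that responses there are linear and repeatable.

For each unit, calculate gain as baseline-subtracted spike count divided by flash strength. Use each trial's own baseline, since maintained firing can keep changing for minutes after gain settles. Drop periods where settled reference gain stays shifted beyond its trial-to-trial uncertainty.

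Report gains against the reference and, if needed, the opening dark series, stating the flash strength. Expect the dimmest backgrounds to give slightly more gain than darkness.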